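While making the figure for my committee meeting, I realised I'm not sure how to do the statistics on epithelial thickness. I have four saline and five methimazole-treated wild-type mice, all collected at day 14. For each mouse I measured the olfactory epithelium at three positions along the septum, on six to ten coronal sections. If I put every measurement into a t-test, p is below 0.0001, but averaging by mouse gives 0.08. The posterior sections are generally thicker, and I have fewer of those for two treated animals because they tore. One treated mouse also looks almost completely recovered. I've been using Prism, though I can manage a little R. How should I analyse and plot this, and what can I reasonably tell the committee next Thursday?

Use the mouse as your unit, since pooling measurements makes p misleadingly small.

1. Match sections by anatomical level, because missing posterior sections make those treated mice look artificially thin.
2. Average within each level, then across levels shared by all nine mice, and run Welch's t-test in Prism. To use every section, fit `thickness ~ treatment + level + (1|mouse)` to section means with R's lmerTest. Choose before comparing p-values.
3. Keep the recovered mouse unless records show a failed injection, as substantial regeneration by day 14 is plausible.
4. Plot one dot per mouse, alongside the difference and its 95% confidence interval.

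If the result stays similar, tell the committee it suggests thinning but is inconclusive, and propose a properly powered repeat that includes an earlier timepoint.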